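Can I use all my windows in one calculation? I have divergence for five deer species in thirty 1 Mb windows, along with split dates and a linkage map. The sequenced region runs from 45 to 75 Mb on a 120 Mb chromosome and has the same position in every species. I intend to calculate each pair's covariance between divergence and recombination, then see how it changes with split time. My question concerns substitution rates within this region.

Yes, use all thirty. Pooling causes trouble when it mixes the interior with chromosome ends that both recombine heavily and diverge quickly. Those ends can make the covariance positive even when the interior's is negative and falling with time. Your windows are all at least 45 Mb from either tip, well inside the middle half, so there are no ends to remove. Cutting the edges of your region would just cost you data.

For each pair, multiply each window's deviations from mean divergence and mean recombination, sum the products and divide by 29. Regress these covariances on split time. Half the slope estimates the covariance between substitution rate and recombination, provided the contribution from ancestral diversity is similar across splits. Bootstrap the same blocks of neighboring windows for all pairs, and expect wide intervals with so few windows.

A downward slope would be compatible with purifying selection working better where recombination is higher, though it would not prove that. Reports of such declines are mixed, so see whether your own interval excludes zero, and limit your conclusion to this region.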